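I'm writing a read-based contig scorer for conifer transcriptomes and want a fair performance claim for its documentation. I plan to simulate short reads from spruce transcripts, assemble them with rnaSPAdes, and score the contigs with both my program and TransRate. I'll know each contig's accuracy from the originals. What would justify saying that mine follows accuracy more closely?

Most developers would correlate each score with accuracy across the assembly and advertise the larger number. The weakness is that a big block of lowest-ranked contigs, some good and some bad, can sway that number. With simulated reads and default SOAPdenovo-Trans, it reverses the order of TransRate and RSEM-eval. Your assembler and scorer pair may behave differently, so test for it.

Start with scatterplots of score against accuracy. Try the minimum score as TransRate's bottom band, and read your own program's band from its plot. Then make a two-row table. The first row gives both Spearman correlations for the whole assembly. The second gives them after excluding any contig in either band. Add the cutoffs, contig counts and a paired bootstrap interval for each row's difference. Even if the second row flatters your program, don't publish it alone, because your scores helped choose its contigs.

Claim a robust advantage if you lead by a similar, clear margin in both rows. If the margin or leader changes, print both and say that relative performance depends on the bottom-scored contigs.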